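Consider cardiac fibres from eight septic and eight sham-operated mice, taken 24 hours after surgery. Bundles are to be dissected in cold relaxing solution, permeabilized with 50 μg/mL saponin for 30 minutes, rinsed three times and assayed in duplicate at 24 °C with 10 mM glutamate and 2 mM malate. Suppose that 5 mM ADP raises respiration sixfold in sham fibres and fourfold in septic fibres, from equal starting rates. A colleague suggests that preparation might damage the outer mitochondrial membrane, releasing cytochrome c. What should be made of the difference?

Because the starting rates are equal, the fall from sixfold to fourfold means that ADP-stimulated respiration is about one third lower in septic fibres. The ratio has not been depressed by a higher resting leak. The question is whether preparation could have produced that loss of capacity.

Cytochrome c loss would give this pattern, since it limits rapid electron flow more than slow resting respiration. However, saponin acts on cholesterol, which is abundant in the sarcolemma and scarce in mitochondrial membranes. Cold dissection followed by 50 μg/mL for 30 minutes is a conventional, mild treatment for cardiac bundles, and the sixfold sham response at 24 °C indicates well-preserved mitochondria. Any modest damage shared by both groups would lower both rates without creating a difference between them.

A stronger version of the objection is that septic tissue is more fragile and suffers more during identical handling. To explain the whole result, preparation would have to remove an additional third of respiratory capacity in the septic bundles alone. That is a large selective injury from a treatment that largely spares mitochondrial membranes, so it is unlikely to be the main explanation. Outer membranes already made leaky by sepsis would be part of the disease effect. Adding about 10 μM cytochrome c after ADP is an inexpensive way to examine this: a rise below roughly 10–15% would indicate largely intact membranes, whereas closing the gap would require a rise of 50% in the septic fibres with none in the shams.

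The difference is best read as a real, sepsis-associated reduction of about one third in ADP-stimulated respiration on glutamate and malate. Preparation damage is not a good reason to discount it. The measurement does not locate the defect, which could lie in substrate oxidation, complex I, the downstream chain or the phosphorylation system.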